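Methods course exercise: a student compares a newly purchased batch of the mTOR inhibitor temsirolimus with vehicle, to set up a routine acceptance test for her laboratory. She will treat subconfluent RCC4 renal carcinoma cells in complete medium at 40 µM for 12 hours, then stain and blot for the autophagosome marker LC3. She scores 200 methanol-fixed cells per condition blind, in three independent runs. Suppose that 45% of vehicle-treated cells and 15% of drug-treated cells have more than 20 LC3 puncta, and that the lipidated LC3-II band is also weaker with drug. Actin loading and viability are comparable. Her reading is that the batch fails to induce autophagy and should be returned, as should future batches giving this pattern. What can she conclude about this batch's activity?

I first want to know whether the difference is real. Blind scoring of 200 cells per condition in three runs makes a fall from 45% to 15% hard to attribute to counting noise or bias. The blot agrees, which argues against a fixation artefact, and comparable actin and viability argue against underloading or cell death.

What would an inactive batch look like? It should resemble vehicle. This one cuts the proportion of puncta-rich cells by two thirds, so something in it is acting on the cells.

Does the direction mean less autophagy? Puncta and LC3-II measure a standing pool, set by formation and lysosomal removal, and LC3-II is itself consumed in the process. With 45% of control cells full of puncta in complete medium, these RCC4 cells start with a large pool. If mTOR inhibition speeds its clearance, or consumes LC3 faster than it is replaced over 12 hours, both readouts will fall while autophagic flux rises. A good batch could therefore give exactly this pattern. Reduced autophagosome formation could too, and without a lysosomal block she cannot distinguish them. Faster turnover seems plausible to me, but she hasn't measured it.

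I could compare both arms with and without a short bafilomycin treatment to address that. Would it make a good acceptance test, though? Temsirolimus inhibits mTORC1 at nanomolar concentrations, and 40 µM is thousands of times higher. A batch with only 1% of its proper activity would still supply the equivalent of 400 nM, enough to saturate the target. Effects unrelated to its usual mechanism also become a risk at that dose. Even a clear rise in flux would therefore say little about potency, and she needs a readout closer to the target at a concentration where lost activity would show.

She can conclude that this batch lowers steady-state LC3-II and puncta under her conditions. She cannot conclude that it fails to induce autophagy, nor has she established its potency, and her rule risks rejecting good batches repeatedly. I would keep the batch and replace the acceptance test with a short nanomolar dose series measuring loss of S6 kinase phosphorylation at Thr389, run alongside a known active lot.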